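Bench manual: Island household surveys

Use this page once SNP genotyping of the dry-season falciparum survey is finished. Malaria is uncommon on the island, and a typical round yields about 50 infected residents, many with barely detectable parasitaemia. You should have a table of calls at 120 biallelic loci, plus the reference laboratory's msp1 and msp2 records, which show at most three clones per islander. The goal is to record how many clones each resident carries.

Mixed clones produce heterozygous calls, while scarce DNA produces missing ones. THE REAL McCOIL's categorical method infers clone numbers from the calls that remain.

1. Enter maxCOI = 3 and M0 = 2, following the reference records. A roomy ceiling can let wholly homozygous infections score in the teens, especially with many missing or minor-allele calls.
2. Refit with higher ceilings and different starts, since only simulations back this precaution. Reject increases in residents lacking heterozygous calls.
3. Lift the ceiling when heterozygosity in samples scoring three supports more clones, so that real mixtures stay visible.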